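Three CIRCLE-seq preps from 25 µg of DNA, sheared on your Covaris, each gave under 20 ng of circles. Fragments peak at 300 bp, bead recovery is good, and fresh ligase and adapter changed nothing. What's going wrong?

My best bet is the shearing, even at the right size. Sonication may leave ends that resist repair and ligation, and fragments need both ends capped to survive the exonucleases. Good preps should leave a few hundred nanograms.

Try fragmenting about 4 µg enzymatically to 300 bp, for example with KAPA HyperPlus. Use EDTA-free buffer, since EDTA inhibits the enzyme, and run a short time course first. This can give enough circles for a cleavage, but the gain isn't guaranteed.

Run it beside a sonicated prep, with Qubit readings before and after each nuclease treatment. If both stay low, near-total loss at lambda exonuclease/Exo I points to the first cause below, while loss only at Plasmid-Safe points to the others.

1. The ends aren't being prepared. Replace the repair and A-tailing reagents, including buffers, and keep to about 5 µg per reaction.
2. The hairpins aren't becoming ligatable. Replace USER and T4 PNK, and confirm that the adapter was ordered with its uracil and 5′ phosphate. A missing phosphate would show as the earlier loss.
3. Circularization conditions are off. Use fresh ligase buffer, since its ATP degrades, and ligate at about 5 ng/µL overnight at 16 °C. Higher concentrations favor linear concatemers.

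Run commercial genomic DNA alongside. If only that works, repurify yours and requantify by Qubit, since NanoDrop can greatly overstate input. If everything still fails, borrow a working lab's complete reagent set.

Keep your existing circles, although even pooled they fall short of the usual 125 ng or more per cleavage.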